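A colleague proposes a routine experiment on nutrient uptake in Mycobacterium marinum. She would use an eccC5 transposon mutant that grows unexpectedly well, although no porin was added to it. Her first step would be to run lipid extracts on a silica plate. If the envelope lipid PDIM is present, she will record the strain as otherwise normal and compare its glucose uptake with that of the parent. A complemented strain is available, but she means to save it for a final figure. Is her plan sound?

The plan needs another check, and the complemented strain belongs at the start. In M. marinum, ESX-5 deletions are normally lethal, but become possible when the envelope is permeabilized by loss of PDIM or addition of MspA. Her chromatogram addresses PDIM loss, yet would leave this mutant's survival unexplained.

In M. tuberculosis, viable core mutants can keep PDIM and be hypersensitive to ampicillin plus clavulanic acid even after complementation. That is known only from scant evidence in CDC1551 transposon mutants. For her strain it is a risk, which a few plates can test.

She should first confirm that complementation restores PE_PGRS secretion. Next, she should grow the immediate parent, mutant and complemented mutant to an OD600 of 1.0 and spot 5 µl of each, undiluted and diluted 10-fold and 100-fold, on triplicate 7H10 plates with and without both drugs. Clavulanic acid keeps the native beta-lactamase from masking a leak. A starting dose is 30 µg/ml of each, but this species may need adjustment until the parent grows and a known leaky control does not.

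After incubation, tolerance in all three should send her to confirm that eccC5 is inactive. If the mutant alone is hypersensitive, the mutation is responsible. If the complemented strain is hypersensitive as well, she should regard the background as defective, whatever the chromatogram shows.

That result could reflect a leaky outer membrane, or a change in beta-lactamase activity or peptidoglycan. Because a leak would bear directly on glucose uptake, she should then expose the strains to 20 µM ethidium bromide for 60 minutes at room temperature and analyze them by flow cytometry. A signal above the parent's supports a leak, while a normal signal leaves the defect unidentified.

If the complemented strain tolerates the drugs like the parent, she can measure glucose uptake in all three. Otherwise, she should sequence or rebuild the mutant, and meanwhile report as eccC5 effects only those differences that complementation reverses.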